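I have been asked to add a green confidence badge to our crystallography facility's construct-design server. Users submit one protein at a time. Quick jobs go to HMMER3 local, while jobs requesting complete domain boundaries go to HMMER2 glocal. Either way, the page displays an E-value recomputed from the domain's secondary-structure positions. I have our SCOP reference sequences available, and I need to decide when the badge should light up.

Reported wrong-superfamily hits tend to look more significant after core rescoring when they come from HMMER3 local than from HMMER2 glocal. My badge therefore needs two thresholds. I will submit the references through each route, collect hits to models outside their true superfamilies, and find the recomputed E-value that only 1% of that route's wrong hits pass. HMMER3's will probably be 100 to 1,000 times stricter. That estimate is thinly supported, so I will verify both thresholds on withheld superfamilies before release.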